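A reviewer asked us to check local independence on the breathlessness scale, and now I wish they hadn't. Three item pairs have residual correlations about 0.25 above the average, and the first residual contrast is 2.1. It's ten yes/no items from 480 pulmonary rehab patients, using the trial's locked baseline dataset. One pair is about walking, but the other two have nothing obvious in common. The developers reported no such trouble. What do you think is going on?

My best bet is a modest second dimension, with some ordinary overlap in the walking pair. With ten items and 480 people, chance usually gives a first contrast around 1.4 or 1.5, and three isolated pairs of that strength wouldn't normally lift it to 2.1. The quickest check is to read the items at each end of the contrast. If your pairs sit within broader groups, such as exertion versus self-care or distress, that is probably the explanation.

The next candidate is one answer dictating another, as when being breathless walking on the flat implies being breathless uphill. Cross-tabulate each pair and look for a nearly empty cell, bearing in mind that very different difficulties also produce one. Check the form too, since unrelated items can be linked by adjacency, a shared stem or reversed wording.

Third, a locked dataset may contain filled-in values. Skipped or "not applicable" answers coded as no can tie unrelated items together. Filling blanks with the likeliest answer makes them a fixed function of the patient's other answers, which can create misfit and might also raise residual correlations. Read the data management plan and compare about 20 source forms with the export. If either happened, restore those values to missing in an analysis copy and rerun to see whether the pairs persist.

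For either of the first two causes, combine the related items into testlets, by group or by pair respectively, and refit. Compare fit, reliability and person estimates with the original. Expect reliability to fall a little, because dependence inflates it. If the residuals settle and estimates barely move, keep the published scoring. If the two item groups give significantly different estimates for clearly more than 5% of patients, retain the prespecified total and add subscale results as a sensitivity analysis. I wouldn't delete items.

Tell the reviewer you found some dependence and show how much it changes the results. The developers may have had a different patient mix or used a raw cutoff of 0.3. With ten items the average residual correlation is about -0.11, so your pairs, at roughly 0.14, would have passed that test.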